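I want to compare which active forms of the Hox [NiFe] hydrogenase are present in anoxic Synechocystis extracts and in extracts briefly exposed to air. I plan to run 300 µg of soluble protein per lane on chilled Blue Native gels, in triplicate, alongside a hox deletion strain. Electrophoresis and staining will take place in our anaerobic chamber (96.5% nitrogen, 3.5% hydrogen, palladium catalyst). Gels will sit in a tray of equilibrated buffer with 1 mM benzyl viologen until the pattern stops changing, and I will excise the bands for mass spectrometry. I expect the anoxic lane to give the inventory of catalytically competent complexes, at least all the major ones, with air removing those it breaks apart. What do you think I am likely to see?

The deletion strain should establish which bands depend on Hox, and 300 µg per lane is a generous load. Air inactivation is an obvious concern, but Hox reactivates under reducing conditions, so intact complexes may recover during staining. That suits a search for lasting damage, although a slowly recovering complex could look like a broken one.

The larger question is whether every competent complex can produce a band. At pH 7, 3.5% hydrogen sets a potential near −370 mV, about 43 mV less reducing than pure hydrogen and close to the benzyl viologen midpoint of roughly −360 mV. Colour can form, but the driving force disappears once about half the dye is reduced locally. Dissolved hydrogen is also only about 27 µM and must be replenished by diffusion. Forms that bind hydrogen weakly, need reductive activation or favour hydrogen production could therefore stain poorly even when abundant. Nothing ensures that the intact enzyme and its subcomplexes are alike in these respects.

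Waiting would help if the product accumulated in place. However, reduced viologen is soluble and diffuses a millimetre or more in an hour, so a slow band may never rise above the Coomassie background. A stable pattern can simply mean that production balances loss. Triplicates would reproduce this bias, and mass spectrometry of visible bands would not reveal the omissions.

I would expect one or a few diffuse Hox-dependent bands, possibly similar in both extracts, with a real risk that a major form is missing. Air could even add a band by releasing active HoxYH, while free HoxEFU would remain invisible because it cannot oxidise hydrogen.

I therefore recommend changing the stain before treating it as an inventory. Keep the chamber electrophoresis, but develop both extracts together in a sealed vessel under pure hydrogen, away from the catalyst, adding triphenyltetrazolium chloride to trap the signal as insoluble formazan. Report the bands as forms that oxidise hydrogen under those conditions, without taking absence alone as proof of disassembly.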